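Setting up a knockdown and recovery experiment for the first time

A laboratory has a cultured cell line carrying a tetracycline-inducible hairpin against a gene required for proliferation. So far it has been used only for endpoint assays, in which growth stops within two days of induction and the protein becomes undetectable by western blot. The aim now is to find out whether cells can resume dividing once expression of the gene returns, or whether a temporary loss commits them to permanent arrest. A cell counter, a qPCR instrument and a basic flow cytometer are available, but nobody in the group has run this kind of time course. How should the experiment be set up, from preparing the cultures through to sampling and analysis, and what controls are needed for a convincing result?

Run a pulse and washout experiment, first establishing that the protein actually returns, since leftover inducer can mimic permanent arrest.

Grow the cells in tetracycline-free serum and keep them in log phase. Pilot doxycycline at 1 to 1,000 ng/ml and choose the lowest dose giving full knockdown. Then induce for 24, 48 or 96 hours, staggering the starts so that washouts coincide. Wash three times in warm medium, replate at equal density in fresh vessels, and change the medium again after four hours and the next day.

Include these controls in each of three independent experiments:

- Uninduced cells, washed identically, reveal handling effects.
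- Washed cells returned to doxycycline show sustained arrest.
- Parental or non-targeting cells given doxycycline reveal drug toxicity.
- Fresh uninduced cells given the recovery medium test for carryover.

Count viable cells daily for at least a week. Collect RNA, protein and ethanol-fixed cells before induction, at washout, and 1, 2, 4 and 7 days later for qPCR, westerns and propidium iodide profiles. Plot cumulative doublings alongside protein levels.

Continued arrest after the protein returns supports commitment. Regrowth could come from a small minority, so measure the recovering fraction by colony formation or limiting dilution, and reinduce the survivors to exclude escape mutants. If the protein never returns, try a shorter pulse or tetracycline, which generally clears more easily.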